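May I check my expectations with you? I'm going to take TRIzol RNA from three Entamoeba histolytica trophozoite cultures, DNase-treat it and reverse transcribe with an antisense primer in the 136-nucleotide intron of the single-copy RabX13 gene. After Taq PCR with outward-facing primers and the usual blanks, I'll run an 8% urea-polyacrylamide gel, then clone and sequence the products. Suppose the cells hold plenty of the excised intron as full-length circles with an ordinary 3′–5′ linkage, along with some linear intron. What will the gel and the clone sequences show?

Outward-facing primers point away from each other on a linear intron, so they only give a product when its end is joined to its beginning. A circle supplies that join, and reverse transcriptase reads through an ordinary 3′–5′ bond without difficulty. The linear intron will be copied as far as its 5′ end but won't amplify exponentially.

Could leftover DNA mimic the junction? That would need head-to-tail copies of the intron in the genome. RabX13 is single-copy, with exons flanking its intron, so even DNA that survived the DNase would leave the primers pointing apart. That isn't a realistic source of product here.

I'd therefore expect a clear band from all three cultures, with empty blanks. It will be 136 nucleotides if the primers' 5′ ends sit back to back, or shorter by whatever gap lies between them. You may also see fainter bands at steps of 136 nucleotides above it, because reverse transcriptase can displace its own cDNA and travel round a small circle more than once.

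The clones should read from one primer to the intron's terminal AG, straight into its opening GT, and on to the other primer. There should be no exon sequence, no missing 3′ tail and none of the characteristic junction mismatch that comes from crossing a lariat branch. Any longer clones should contain tandem intron repeats with that same clean junction each time.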